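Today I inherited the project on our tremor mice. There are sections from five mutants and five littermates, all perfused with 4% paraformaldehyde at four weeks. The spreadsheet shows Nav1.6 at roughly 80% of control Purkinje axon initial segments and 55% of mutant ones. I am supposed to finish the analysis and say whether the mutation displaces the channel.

Ordinarily I would add animals and score blind, but that would preserve any detection bias. Paraformaldehyde probably masks epitopes, and a weak antibody misses faint segments, not necessarily equally in each genotype. Our controls should be almost uniformly positive, so we are already missing channel. The entire deficit could disappear on restaining. Even writing "reduced levels" would be premature.

I need new mice, perfused with PBS and then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, with overnight postfixation. I will pilot Nav1.6 antibodies and dilutions until nearly every control segment labels. Ankyrin-G is confusingly abundant in the granule layer, so I will find segments by their Kv1.2-positive basket cell pinceaux, first checking that mutants have them. Each mouse gets one value: 100 × Nav1.6-positive segments / Kv1.2-identified segments.

How much glyoxal helps by itself is uncertain. I can check by varying only the fixative. If both genotypes come out near 100%, I will drop the displacement claim and ask for recordings to assess function.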